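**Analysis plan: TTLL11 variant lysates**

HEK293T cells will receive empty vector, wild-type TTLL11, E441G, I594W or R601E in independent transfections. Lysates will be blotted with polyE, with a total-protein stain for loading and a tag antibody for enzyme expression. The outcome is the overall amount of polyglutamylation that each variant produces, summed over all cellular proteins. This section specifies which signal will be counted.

All polyE signal in each lane will be counted. Band selection matters when these mutants are scored for activity on tubulin, because an unidentified band between α- and β-tubulin persists with I594W and R601E while modification of tubulin itself declines markedly. The present outcome covers every protein, so that band belongs in the total whatever its identity.

The analysis will use standard whole-lane densitometry:

1. Exposures will be within the linear range, with no saturated bands.
2. An identical box will span each full lane, and local membrane background will be subtracted.
3. Each value will be divided by the total-protein signal for that lane.
4. The tag blot will be used to confirm similar enzyme expression, and empty vector and E441G will define the baseline.
5. Signal above baseline will be expressed relative to wild type on the same membrane, with each transfection treated as one replicate.

Results will be reported as total polyE-reactive polyglutamylation, with the entire tubulin region included.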